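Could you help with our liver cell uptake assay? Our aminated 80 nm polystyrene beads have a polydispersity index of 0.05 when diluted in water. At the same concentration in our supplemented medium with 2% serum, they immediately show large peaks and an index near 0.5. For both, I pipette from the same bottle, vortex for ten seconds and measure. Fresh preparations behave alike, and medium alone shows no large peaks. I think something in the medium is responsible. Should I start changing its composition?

The usual approach is to blame the medium and work through its ingredients. Its flaw is that it overlooks handling: sonicating aminated beads in serum-containing medium can itself produce aggregates, which vortexing alone would avoid. Your samples are only vortexed, though, so that cause is absent. The same stock, concentration and mixing work in water, which makes the medium the right place to look. Go ahead as follows.

1. Prepare beads in water, basal medium, basal medium with serum, and complete medium. Keep bead concentration, temperature and vortexing constant, so that only the liquid differs.

2. Measure each promptly beside its own bead-free blank. Note where the large peaks appear. If only complete medium causes trouble, add the supplements back individually.

3. Vary the serum level within what your cells tolerate, and try a lower bead concentration. Salts screen charge repulsion, while adsorbed proteins can either bridge or stabilize particles, so more serum may help. I can't predict the best combination for your formulation.

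4. Choose a condition that reproducibly gives one main peak near the bead size and a polydispersity index around 0.2 or below. Judge by size, since a zeta potential near zero does not by itself establish aggregation. Use the same medium for any other beads you compare, and check that untreated cells remain healthy in it.

5. Confirm by electron microscopy that most beads are single. Light scattering strongly favors large objects, so a few clusters can make a usable suspension look poor.

6. Hold a sample at 37°C for the full exposure time and measure it again. Aminated beads can start well and cluster later, so make each dosing suspension fresh and report any drift with your uptake results.

If no medium acceptable to the cells keeps the beads dispersed, describe the exposure as including aggregates and report their size distribution.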